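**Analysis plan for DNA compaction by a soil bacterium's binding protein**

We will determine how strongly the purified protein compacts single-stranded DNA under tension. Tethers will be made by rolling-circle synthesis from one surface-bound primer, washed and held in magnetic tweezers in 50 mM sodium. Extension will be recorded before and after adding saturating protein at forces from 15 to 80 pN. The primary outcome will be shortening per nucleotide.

Rolling-circle synthesis from one primer produces a strand with no complement running alongside it. In force-melted duplexes, protein can couple the leftover strand to the loaded one, mimicking about 0.05 nm/nt of compaction at 80 pN. These tethers lack that partner, so the standard analysis applies.

We will fit each bare curve to the extensible freely jointed chain and estimate its nucleotide count from the contour length. At each force, we will subtract bound from bare extension, divide by that count and report the result as compaction.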